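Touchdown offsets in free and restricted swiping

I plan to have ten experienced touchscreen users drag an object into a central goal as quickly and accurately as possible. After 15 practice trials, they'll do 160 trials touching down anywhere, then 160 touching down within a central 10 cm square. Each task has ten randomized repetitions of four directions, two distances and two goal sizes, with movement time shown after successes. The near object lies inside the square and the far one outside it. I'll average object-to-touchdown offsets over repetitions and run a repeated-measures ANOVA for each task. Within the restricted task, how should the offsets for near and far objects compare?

The geometry sets a minimum offset. A near object lies inside the permitted square, so a finger can land on it or close by. A far object lies outside, so every valid touchdown must miss it by at least its distance from the square, in the direction of the centre.

Habit could narrow the contrast, since participants might adopt one touchdown region for all restricted trials. Even a fixed central spot, however, lies farther from the far object. To erase the difference, people would have to shift their touchdown inward for near objects by about the whole gap between the two object distances, which offers little benefit under speed pressure. Carryover from the free task is similarly unlikely to overcome the boundary constraint.

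Signed offsets could also cancel across opposite directions. Averaging only over repetitions, with direction retained as a factor, avoids this, and expressing offsets along the object-to-goal axis makes the distance effect easy to read.

Offsets should therefore be clearly larger for far objects, with touchdowns displaced toward the goal by at least the object's distance beyond the boundary, plus a likely safety margin. Near offsets should be smaller, though not necessarily zero, and the ANOVA should show a strong distance effect.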